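Measuring DNA yield is meant to tell a sequencing laboratory how much material it has. With the freshly harvested gut parasite Eimeria, however, a generous yield may contain almost no parasite DNA. The rest probably comes from host and bacterial material that survives cleaning.

Cell biologists similarly gauge maximum glycolysis by how fast drug-treated cells acidify their medium. Yet cells without sugar register some acidification too, probably through overestimation or an unidentified acid source, and a cell-free blank misses it. In both cases, an inclusive measurement has been given an exclusive name.

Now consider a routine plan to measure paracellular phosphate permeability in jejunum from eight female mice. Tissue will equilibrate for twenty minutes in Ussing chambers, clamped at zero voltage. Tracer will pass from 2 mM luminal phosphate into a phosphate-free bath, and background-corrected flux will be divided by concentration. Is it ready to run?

Here "paracellular", meaning between cells, is the exclusive name. Collected tracer stands where total DNA and total acid stood, and phosphate ferried through cells is the extra ingredient. Neither background correction nor clamping removes it, so permeability will come out too high.

The size of that ingredient has to be learned from the tissue. Even a weakly expressed, saturated carrier can provide much of the flow, and mouse jejunum moves more phosphate inward than outward at 2 mM. At 70 mM, diffusion dominates and the directions even out.

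The plan therefore needs another arm. In matched tissue, put the same 2 mM phosphate and tracer on the blood side, leaving the luminal side phosphate-free. Accept the paracellular label only if the fluxes agree. If inward flux is higher, calculate permeability from the outward one.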